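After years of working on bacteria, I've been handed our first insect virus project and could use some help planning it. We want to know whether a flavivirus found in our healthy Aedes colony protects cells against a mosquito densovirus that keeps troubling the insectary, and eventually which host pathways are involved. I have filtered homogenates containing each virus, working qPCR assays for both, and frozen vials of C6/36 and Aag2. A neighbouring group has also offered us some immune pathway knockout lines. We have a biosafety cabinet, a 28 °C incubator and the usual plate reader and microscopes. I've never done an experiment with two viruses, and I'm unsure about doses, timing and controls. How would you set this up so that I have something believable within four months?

I'd spend these four months establishing protection in one cell line and save the knockouts for later. Use Aag2 for experiments and C6/36, which has defective Dicer-2, for growing stocks. Without RNAi, as in C6/36 or Ago2 knockouts, a normally harmless flavivirus can damage cells enough to mimic protection.

- In month one, test both lines and homogenates for both viruses. Aag2 often carries cell fusing agent virus and Phasi Charoen-like virus, and C6/36 can harbour densovirus. If your flavivirus is already present, obtain clean cells. Grow, aliquot and titre stocks by endpoint dilution with qPCR.
- In month two, run single infections at MOIs of 0.1, 1 and 5 over seven days, comparing cell health with mock by microscopy and MTT assay. Choose a densovirus dose that amplifies clearly without plateauing early. If it barely grows in Aag2, use C6/36, provided flavivirus alone leaves them healthy through harvest. Otherwise, first passage flavivirus-infected C6/36 until growth recovers and titres stabilise, which may take months.
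- In month three, compare mock, each virus alone and both, adding flavivirus at MOI 1 to 5 three days before densovirus. Wash after challenge and sample on days 0, 2, 4 and 6.
- In month four, complete three independent repeats and try simultaneous infection.

Include UV-inactivated flavivirus and matched uninfected supernatant to control for inoculum effects. Measure densovirus DNA per host genome, confirm flavivirus replication, and titre infectious densovirus at one time point.

Count viable cells at every harvest, because densoviruses need dividing cells and slower growth can masquerade as protection. Handle densovirus last and clean with bleach, since it resists ethanol.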